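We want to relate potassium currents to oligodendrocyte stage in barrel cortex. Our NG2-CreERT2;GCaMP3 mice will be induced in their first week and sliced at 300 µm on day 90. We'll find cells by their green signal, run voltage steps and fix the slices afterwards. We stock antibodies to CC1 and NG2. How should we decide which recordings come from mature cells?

You would be inferring identity from features that your target has, without knowing what else has them. Anything sharing those features gets counted under the target's name. Collagen on electrodes removed from the brain is readily scored as scar, for instance, although the brain's normal covering membrane contains it too.

With your antibodies and voltage steps, the hidden contributor is the differentiating oligodendrocyte, already CC1+/NG2− with a linear I–V curve. It also happens that GCaMP3 grows faint as these cells mature. Even on day 90, therefore, your "mature" currents would most likely come from cells that have made no myelin.

Put biocytin in the pipette and add an antibody to myelin basic protein (MBP). Use 1% Triton and four nights in primary, trusting a negative only where nearby myelin stains at the same depth. Examine optical sections about 0.3 µm apart, since projections can superimpose a neighbour's myelin. Classify NG2+/CC1− cells with rectifying curves and sodium currents as precursors, and linear CC1+/NG2− cells with MBP-negative branches as differentiating. Reserve "myelinating" for cells whose filled processes lead into MBP-positive sheaths.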